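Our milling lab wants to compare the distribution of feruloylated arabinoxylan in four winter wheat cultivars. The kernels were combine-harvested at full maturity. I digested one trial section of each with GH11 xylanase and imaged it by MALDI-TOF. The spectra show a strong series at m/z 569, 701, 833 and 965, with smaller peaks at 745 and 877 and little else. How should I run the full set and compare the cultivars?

Carry on with xylanase alone. The time to doubt those two small peaks is when the arabinoxylan is heavily acetylated, as it is in young grain. Acetylated fragments at 743 and 875 then place their M+2 isotopes over the feruloylated ions, and the digest needs an acetylxylan esterase. Your kernels are mature, and your spectra show the plain pentose series without companions at 42 Da intervals, so there is no such interference to remove.

1. Cut sections of equal thickness from the same position in several kernels of each cultivar. Distribute the cultivars across slides so that a spraying difference cannot pass for a genetic one.
2. Desalt the xylanase into water and adjust it to about 5 U/mL. Deposit 0.3 µL/mm² as a fine mist, since large drops let the fragments spread. Lichenase is needed only if β-glucan also interests you.
3. Hold the slides at 40 °C for three hours in a chamber saturated with water vapor.
4. Spray the same quantity of xyloglucan heptasaccharide onto every section to track differences in response. Coat with DHB and equimolar dimethylaniline for an even matrix layer.
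5. Acquire all images with the same settings. Assign sodium adducts using m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls. Your peaks at 745 and 877 correspond to four and five pentoses, each with one feruloyl group.
6. In each tissue region, divide the summed feruloylated signal by the summed nonferuloylated signal. Compare cultivars with the kernel as the unit of replication.

Report the ratios as relative indices, because the two classes of fragment ionize differently. You can read the 745 and 877 images as maps of the feruloylated arabinoxylan that the enzyme releases.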